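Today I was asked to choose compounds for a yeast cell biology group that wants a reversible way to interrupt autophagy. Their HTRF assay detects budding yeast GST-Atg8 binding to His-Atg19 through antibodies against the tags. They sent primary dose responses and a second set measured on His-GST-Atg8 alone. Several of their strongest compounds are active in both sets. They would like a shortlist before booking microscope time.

My first thought is to pick whatever is quiet in the second set. But what would a true Atg8 ligand do there? Its binding site is still available, and it might change how the fusion proteins associate, given that GST forms dimers. That is only a possible mechanism, yet I could lose their best probe by assuming such a ligand would be silent.

So I need to take Atg8 out of the control. I'll request His-GST curves, keeping every hit meanwhile. Both control proteins should be at the concentration where His-GST-Atg8 matches the primary signal, in one buffer with one antibody mix.

If His-GST responds over the same dose range as the primary assay, I'll drop the compound. If it stays level, I'll send the compound for SPR on Atg8 with the GST removed, whether or not the dual-tagged protein responded.

I can't promise specificity, since this pattern has barely been tested and aggregation or unfolding would fit too. Before microscopy, I want direct binding and less native Atg19 co-precipitating per unit of recovered Atg8.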